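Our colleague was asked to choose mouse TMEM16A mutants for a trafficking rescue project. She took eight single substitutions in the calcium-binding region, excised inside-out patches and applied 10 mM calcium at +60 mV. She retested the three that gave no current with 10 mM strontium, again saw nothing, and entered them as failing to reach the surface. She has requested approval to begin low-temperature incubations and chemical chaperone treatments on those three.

Review: Hold the rescue work, because these proteins may already be at the surface. Both test ions are hard cations that rely on the pocket she altered. Their strength on the normal channel says little about their strength here, and a test for channel presence needs the activator that best withstands the alteration.

For TMEM16A single mutants, that is cadmium. It is some three orders of magnitude weaker than calcium on wildtype, but millimolar amounts can open channels that fail both of her tests. Her existing constructs will do, as no cysteine has to be added.

She should repeat the recordings on fresh patches, giving calcium first and then 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2. This solution must contain no chelator. Any response should disappear on washing and be absent in untransfected controls.

Mutants that respond have delivered working channels to the membrane and should be relabeled as defective in calcium activation. Their amplitudes cannot measure delivery, since cadmium may not saturate them. Those that stay silent need independent evidence, such as surface biotinylation, before anyone blames trafficking.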